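Someone identifying peptides by mass spectrometry would naturally assume that a longer list of candidate sequences finds more. Yet each spectrum gets one assignment. When doubtful predictions are kept, wrong sequences of the same mass can outscore the true one, and correct identifications fall.

A pharmacologist might similarly expect a second drug outside a cell to hasten export of the first through the transporter OCT1. Export can slow instead, possibly because the newcomer enters and occupies the transporter's inner face. Both additions seem to take a place that something else needed.

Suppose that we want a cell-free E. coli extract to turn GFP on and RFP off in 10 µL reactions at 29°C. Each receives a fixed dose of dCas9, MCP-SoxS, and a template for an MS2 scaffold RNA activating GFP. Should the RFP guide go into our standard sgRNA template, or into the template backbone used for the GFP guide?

Two components will need one partner whose amount stays constant. In such arrangements, the poorer competitor performs worse than it does alone.

| Case | Limited place | Newcomer | Loser |
|---|---|---|---|
| Search | Assignment | Wrong sequence | True peptide |
| Transport | Inner site, possibly | Second drug | First drug |
| Extract | dCas9 | RFP guide | GFP guide, possibly |

GFP could therefore read low, and a sound activator be discarded. Which guide loses has to be learned by experiment. In living E. coli, plain sgRNA can remove much of the activation even with nothing to target, probably because it binds dCas9 more effectively. Laboratories disagree on this, and extracts need their own test.

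Choose the second template, so that both guides carry the same MS2 scaffold. Aim the RFP guide downstream of its promoter, where recruited SoxS doesn't prevent repression in cells. Run neither guide, each alone and both. Then substitute a targetless RFP guide, which should leave GFP unchanged. If GFP falls, use less of that template and confirm that repression remains adequate.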